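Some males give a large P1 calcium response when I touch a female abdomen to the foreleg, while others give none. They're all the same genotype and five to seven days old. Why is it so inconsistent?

My best bet is that the touch delivers different amounts of pheromone to different males, with their social history next. P1 integrates excitatory and inhibitory input with internal state, so some variation is normal. I'd consider these in order:

1. The contact varies. The taste bristles on the tarsus must meet the female cuticle, and glue, saline or damage can silence them. Keep the forelegs dry and free, move the abdomen with a micromanipulator and film each touch. Letting the male tap it himself while on a ball often works well.
2. The males differ in state. Recent repeated mating lowers courtship drive, and group housing reduces P1 excitability. Collect them at eclosion, house them singly and image at a consistent time, ideally within a few hours of lights-on. Use brief cold anesthesia rather than CO2, then allow 20 to 30 minutes of recovery.
3. The females differ. Mated females carry male pheromones, including cVA, that can suppress P1. Use a fresh abdomen from a mature virgin for each male, handled with clean forceps.
4. You're sampling different cells. P1 drivers label a mixed population, so a single plane can miss the responders. Take a small volume, or use the same landmarks to image the arbors in the lateral protocerebral complex.
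5. Some preparations are unhealthy. Perfuse oxygenated saline, keep laser power modest and be suspicious of sluggish flies or persistently bright cells.

The quickest way to separate these is to work on the next nonresponder before discarding him. Try the other foreleg, then an abdomen that just worked on another male, then other planes, leaving about a minute between touches. Whichever change rescues the response points to the cause.

If none does, finish with high-potassium saline. No signal suggests a preparation or indicator problem, while a strong one leaves state or sensory input as the suspects. Keep healthy nonresponders with verified contact in your dataset, and report response probability alongside amplitude.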